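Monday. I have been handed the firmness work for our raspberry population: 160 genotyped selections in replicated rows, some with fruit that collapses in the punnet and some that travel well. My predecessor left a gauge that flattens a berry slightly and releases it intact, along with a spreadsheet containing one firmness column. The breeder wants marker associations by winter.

That spreadsheet needs two more columns. In strawberry, gentle compression can miss genetic differences that trained hands detect, possibly by lumping skin and flesh with size and turgor. I cannot assume raspberries behave alike, so I will check. We will practice together, then give every berry, after gauging, separate nine-point ratings for skin strength (thumb rub) and flesh firmness (light squeeze). Both remain my lead traits unless the gauge equals them in heritability and in genomic prediction of withheld selections. Merely tracking our ratings will not earn it that place.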